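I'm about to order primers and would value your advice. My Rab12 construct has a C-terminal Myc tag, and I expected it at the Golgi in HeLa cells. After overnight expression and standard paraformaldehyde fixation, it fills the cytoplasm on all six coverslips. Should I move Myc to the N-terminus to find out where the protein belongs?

Extract your cells with cold digitonin before fixing them, and hold off on the primers. Excess Rab12 in the cytosol masks the Golgi pool wherever you put the tag, and after crosslinking it cannot be washed away.

Today, transfect fresh coverslips. Make acetate buffer (20 mM HEPES at pH 7.2, 110 mM potassium acetate, 2 mM magnesium acetate) and a 5× version, and refrigerate both.

Tomorrow, give the live cells two gentle 1× washes, followed by 5 minutes on ice in 1× containing 40 µg/mL digitonin. Wash with 1×, soak for 5 minutes in 5×, and wash with 1× again. Now fix for 15 minutes in 4% paraformaldehyde and stain for Myc and TGN46.

Experience with this varies among labs, so judge it against your own unextracted and untransfected controls. Look for cleared cytoplasm, an intact TGN46 pattern, and Golgi Myc signal confined to transfected cells.

For future constructs, an N-terminal tag is still safer because Rabs are prenylated at the C-terminus. Recloning alone, though, would leave you with the same haze.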